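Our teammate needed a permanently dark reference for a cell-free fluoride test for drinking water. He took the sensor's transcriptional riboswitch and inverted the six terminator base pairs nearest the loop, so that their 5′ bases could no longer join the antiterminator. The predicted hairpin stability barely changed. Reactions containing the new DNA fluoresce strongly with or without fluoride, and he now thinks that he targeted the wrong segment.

Six inversions beside the loop may have disabled the terminator itself. Even four can do so, despite intact pairing and favorable predictions, although that threshold is known from only one terminator. He should invert one pair, then two, then three and onward, working separately from both ends of the shared segment. Every version, including wild type, also needs testing without the aptamer and upstream antiterminator strand. Extra fluorescence there exposes terminator damage. His reference should be the smallest mutant that terminates normally alone and stays dark as a full switch, regardless of fluoride.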